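Can treating everything identically decide who wins? Neuroscientists compare recorded and simulated navigation cells by how clearly their activity traces a doughnut shape. Keeping the busiest moments favours recordings, while random sampling favours simulations without rhythms, probably because busy moments are reliable in the former and merely noisy in the latter.

Sensor builders compare short DNA strands that signal by refolding around a target molecule. A strand can fall silent at one temperature although it still binds, probably because temperature changes its starting shape. A screen at that temperature rejects a usable strand.

The mechanisms differ, but each verdict belongs jointly to the candidate and the setting.

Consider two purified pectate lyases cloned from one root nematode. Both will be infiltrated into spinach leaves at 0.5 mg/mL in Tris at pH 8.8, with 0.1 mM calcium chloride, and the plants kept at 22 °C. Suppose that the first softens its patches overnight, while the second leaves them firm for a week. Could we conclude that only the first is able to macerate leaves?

Here too, two different things are judged at a single setting, which may lie inside one's working range and outside the other's. The enzymes correspond to the datasets or strands, and pH 8.8 to the sampling rule or temperature. A shared source is no protection, since optima within one organism can lie about five pH units apart. If the second enzyme prefers acid, we would wrongly call it incapable.

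Infiltration pH can determine whether maceration happens, so the result supports a ranking only at pH 8.8. To go further, measure both enzymes' activity on polygalacturonate from pH 3.8 to 10, in overlapping acetate, MES, Tris and glycine buffers. Dialyze each into its best buffer, confirm that it remains active, and infiltrate at equal protein and calcium concentrations. Place its final dialysate alongside, score from five hours to seven days, and report each rank with its pH.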